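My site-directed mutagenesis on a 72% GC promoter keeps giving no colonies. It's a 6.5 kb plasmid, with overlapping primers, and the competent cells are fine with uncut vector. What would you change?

My best bet is that the PCR is failing on the GC-rich stretch. Run 5 µL on a gel and look for a 6.5 kb band.

- If there's none, use Q5 with its GC enhancer or 3 to 5% DMSO. Try 10 ng template, 25 cycles, 98°C denaturation, a 60 to 72°C annealing gradient and 3.5 minutes of extension.
- I'd also switch to back-to-back primers, which amplify exponentially and avoid annealing to each other. That product needs kinase, ligase and DpnI treatment.
- If the band is strong, clean up the DpnI digest and use cells of at least 10^8 cfu/µg, since uncut vector transforms even mediocre cells.

If two more tries fail, order the mutant fragment synthesized and clone it in. Either way, sequence the whole promoter.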